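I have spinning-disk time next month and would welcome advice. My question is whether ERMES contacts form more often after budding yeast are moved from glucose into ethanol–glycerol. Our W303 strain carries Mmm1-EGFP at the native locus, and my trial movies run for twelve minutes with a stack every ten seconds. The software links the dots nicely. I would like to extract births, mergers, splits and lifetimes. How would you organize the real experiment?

About a quarter of cells carrying C-terminally tagged Mmm1 contain dots that are separate from mitochondria and show none of the other ERMES subunits. This ER protein can cluster without marking a contact, even when respiratory growth and dot numbers seem ordinary. Your software would track those dots too, and a few false births could matter greatly if real ones are rare. There is no established brightness or duration filter that removes them.

Spend the coming month building an endogenous C-terminal Mdm12 or Mdm34 fusion with a red matrix marker. That is the most valuable change you can make.

At the microscope, collect both colours at every time point, from the top of the cell to the bottom, at 0.2–0.3 µm intervals. Judge association in the separate planes, because projection can place a distant dot over a tubule. Dots touching a tubule's edge count, and dots positive for two subunits can tell you how much separation to allow.

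Should the new strain be delayed, put the matrix marker into your present one and verify every Mmm1 dot, ideally against a second subunit as well. State what share of dots you removed and what share of cells had them. Do this for each medium, as the one-quarter estimate has a narrow basis. Call the objects in your trial movies Mmm1 foci.

Next, keep tracks that stay with mitochondria throughout, expecting movement of around 0.4 µm per minute. A birth must persist for a minute. A merger or split needs a minute before and a minute after, with the event confirmed within one plane. Contacts will probably outlast your twelve minutes, so give those lifetimes as lower bounds.

Last, check that adapted cells approach nine foci, against five or six in glucose. If numbers drop, look at network shape, focus intensity and protein levels before claiming tether loss. Your conclusions will concern ERMES alone and will not establish membrane bridging or lipid flow.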